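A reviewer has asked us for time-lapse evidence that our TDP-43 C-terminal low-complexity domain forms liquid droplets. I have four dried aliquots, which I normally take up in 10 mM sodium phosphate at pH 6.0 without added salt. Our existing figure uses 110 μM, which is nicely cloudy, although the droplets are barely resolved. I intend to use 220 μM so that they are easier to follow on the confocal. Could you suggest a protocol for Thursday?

Make your first sample at about 40 μM. That choice matters more than any microscope setting.

Doubling the protein would give more dense phase at equilibrium, but this domain may never get there. Taken up from powder at high concentration, it tends to stop growing as submicron droplets that adhere without merging. Your 110 μM sample may already be in that state, and 220 μM could look clearer while being no more useful. Near 40 μM, expect droplets several times wider and a much better chance of fusion.

1. **Bracket the target.** Use three aliquots for 40, 20 and 80 μM. The useful range is narrow, with infrequent events below it and sticking above it.
2. **Check the pH of each.** Adjust all to 6.0, as leftover acid from purification rises with the amount of powder per volume.
3. **Keep the timing identical.** Stagger the preparations so that each movie begins, say, five minutes after buffer addition. Measure diameters and divide completed mergers by observed contacts. Select on those measures, even if another tube is more opaque.
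4. **Use the fourth aliquot to examine your old condition.** Make it at 110 μM and split it. Dilute one portion in twofold steps with the same phosphate buffer, watching for several minutes each time. Growth on dilution argues against irreversible aggregation.
5. **Track amyloid formation.** Follow thioflavin T in portions of that sample and your chosen one, and submit only movies taken within the lag phase. Failure to fuse does not by itself establish aggregation.
6. **Keep RNA in reserve.** If an additive suits your claim, add yeast RNA to 20 ng/μL in a portion at about 100 μM. Fusion can appear within minutes without an obvious turbidity change. Report it as a separate condition.

These values have a narrow basis in one tagged construct, and the cause of stalling is not established, with pH effects still possible. Trust your own movies, and bracket again if you alter the construct, buffer or purification.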